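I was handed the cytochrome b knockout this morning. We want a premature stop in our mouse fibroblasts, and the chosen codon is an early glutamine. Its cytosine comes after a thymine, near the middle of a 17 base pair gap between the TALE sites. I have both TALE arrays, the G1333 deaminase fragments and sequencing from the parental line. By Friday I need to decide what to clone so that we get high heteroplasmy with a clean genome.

I would normally assign the fragments arbitrarily, but that could direct editing toward the wrong strand. A glutamine stop changes the coding strand, which for cytochrome b is light. G1333-C must bind across from my cytosine, so I will put it on the heavy-strand TALE, with G1333-N on the light-strand TALE. Light-strand evidence is sparse, so I will build the reciprocal too. If genome-wide editing clearly exceeds the parental level, I will turn expression down with a 3′ hammerhead ribozyme, T2A or both, aiming for background, and then remeasure my stop.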